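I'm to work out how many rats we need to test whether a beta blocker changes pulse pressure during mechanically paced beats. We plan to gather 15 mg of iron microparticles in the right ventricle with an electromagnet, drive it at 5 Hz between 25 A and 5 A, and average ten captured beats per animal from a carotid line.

Before estimating variance, I notice that the force moving these loose objects never lets go of them. Something held against a surface can push harder, but it gets no run-up for a blow. Heart muscle probably responds to the blow, and our 5 A floor would keep the iron against the wall. In rats, that floor retains particles but nearly abolishes capture. I would get less than one usable beat per animal on average, and a bigger cohort wouldn't supply ten-beat averages.

So the field must be fully off for most of each cycle, even at the cost of washout. I'll collect under steady current until 30–60 seconds after injection, then use twice that current for 40 ms and zero for 160 ms, confirming zero with a current probe. I'll size the groups from a pilot on that waveform, recording from the first pulse because capture lasts only about 4–20 seconds.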